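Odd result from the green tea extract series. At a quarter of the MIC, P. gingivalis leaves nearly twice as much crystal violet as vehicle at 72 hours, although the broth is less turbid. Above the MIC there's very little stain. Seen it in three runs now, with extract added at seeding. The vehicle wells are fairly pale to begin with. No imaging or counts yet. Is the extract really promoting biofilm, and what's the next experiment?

Possibly, but my first bet is that the extract is clumping cells and depositing stainable material. Tea polyphenols bind proteins and complex iron, so they can precipitate medium components and aggregate bacteria, giving both clearer broth and more crystal violet. The low stain above the MIC argues against simple extract staining, though not against deposits involving cells. A real increase in attachment is the next possibility, and with pale controls, twofold may be a small absolute change. Check your starting density too. Heavy seeding can reduce P. gingivalis biofilm, so partial growth inhibition might mimic a lighter inoculum, though that link is speculative.

I'd run one experiment with parallel plates:

1. Test vehicle and one-eighth, one-quarter, one-half and twice the MIC, each with matching cell-free wells incubated for the full 72 hours. If blank subtraction removes the increase, it was background.
2. Stain one plate, and scrape and disperse identically rinsed wells from another for viable counts and qPCR. More stain without more cells suggests matrix or deposit. Clumps lower colony counts and polyphenols inhibit PCR, so check dispersal and include a spike-in control.
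3. Quantify cells in the liquid and rinses too. This tells you whether the lower turbidity reflects less growth or redistribution to the surface.
4. Image rinsed wells with a fluorescent DNA stain, ideally by confocal microscopy, looking for attached microcolonies versus loose clumps and amorphous material.
5. Include wells pretreated with extract in medium, then rinsed and seeded without extract. An increase here points to surface conditioning.
6. If you seed heavily, also run vehicle and quarter-MIC wells from OD600 0.01 and 0.03. If vehicle staining rises and the extract's advantage disappears, overseeding probably contributed, although the MIC can also shift with inoculum.

For a quick clue today, add quarter-MIC extract or vehicle to cell suspensions and sterile medium, then check settling and microscopy over two hours.

If you find more viable attached cells in microcolonies across three independent cultures, you can say the extract promotes biofilm at that dose and seeding density, even if aggregation is the mechanism. Then add it to established 24-hour biofilms to separate initial attachment from later accumulation. If vehicle readings are barely above blank, first improve the baseline with lighter seeding or with tissue-culture-treated or saliva-coated plates, and report absolute absorbances alongside fold changes.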